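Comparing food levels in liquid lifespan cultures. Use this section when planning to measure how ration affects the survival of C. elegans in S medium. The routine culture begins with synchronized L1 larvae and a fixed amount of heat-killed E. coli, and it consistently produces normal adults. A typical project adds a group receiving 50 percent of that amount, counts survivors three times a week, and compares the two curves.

The detail that matters is that the food has been heated. Larvae can mature on live bacteria diluted tens of times, but a mere halving of heat-killed bacteria can divert them into dauer, an arrested stage. Loss of essential nutrients is the likely reason. Healthy routine cultures show that the minimum is met, without showing by how much, so do not simply start L1s on the smaller ration.

1. Write down and keep to one killing temperature, killing time, storage practice and worm density. Changes could shift the minimum.
2. By default, feed the proven ration until young adulthood, then wash and divide the animals. This is the main safeguard, because growth is complete before food falls. Animals reared on live bacteria must also be checked for live carryover.
3. When the question requires restricted larvae, calibrate the intended batch at 200, 100, 75, 50 and 25 percent of routine. Run live cultures at the same levels to separate heat damage from simple scarcity.
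4. Log the adult fraction every day for roughly a week, to distinguish delay from arrest. Expose a sample of any thin, dark, non-pumping larvae to 1 percent SDS, which dauers survive.
5. Adopt only rations that bring nearly the whole population to adulthood, and fix dates afterward. Scoring rare escapers biases the curve. If the planned level fails, reduce the dilution, start from a richer baseline, or confine restriction to adults.
6. See that every group is adult before survival counts begin. Repeat the calibration for each fresh batch, as its food value may differ.

Supplementing with peptone can itself shorten life, and switching to live bacteria can alter test compounds, so neither is a neutral remedy.

The twofold margin rests on sparse evidence, which is why you calibrate. It may not hold for plates, richer rations or other killing methods, and it does not tell you which ration extends life.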